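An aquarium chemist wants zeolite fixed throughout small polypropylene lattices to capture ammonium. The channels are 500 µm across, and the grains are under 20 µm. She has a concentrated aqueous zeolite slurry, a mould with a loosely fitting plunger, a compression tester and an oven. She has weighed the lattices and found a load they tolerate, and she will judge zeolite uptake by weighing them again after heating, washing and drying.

1. What should she set first? She should set the plunger to about 100–200 mm/min and run it straight to her chosen load.

2. Why would 1–5 mm/min disappoint, given such roomy channels? Water probably has time to leak past the plunger, leaving a paste too thick to flow inside. The load is still reached, but little coating results.

3. How can she confirm the setting? Support is limited to early work on another material, so she should vary speed with load and heating fixed, choosing one where dry mass gain has plateaued.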